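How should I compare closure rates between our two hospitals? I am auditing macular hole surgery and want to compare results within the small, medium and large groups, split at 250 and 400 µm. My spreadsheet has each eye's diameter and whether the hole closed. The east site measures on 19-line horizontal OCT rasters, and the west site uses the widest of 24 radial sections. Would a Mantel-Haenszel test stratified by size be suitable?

The test is reasonable, but your strata do not yet mean the same thing at both sites. A hole's minimum linear diameter is its narrowest gap along its widest direction, and only about a quarter of holes are widest near horizontal. East will read roughly 50 µm low, so its medium group probably includes holes that west would call large. That could make east's surgery look worse.

If west also stored comparable horizontal rasters, remeasure those and stratify both sites on unadjusted horizontal values. These also suit comparisons with trials that measured horizontally.

Otherwise, run the analysis twice, first as recorded and then after adding 45 to 50 µm to east's values and regrouping. Leave west's values alone. East's holes at about 210 to 250 µm and 360 to 400 µm are the likeliest to be misfiled. Present both results with the scan modes stated.

The correction is imprecise for individual eyes and has not been widely validated. If any eyes were scanned both ways, average their radial-minus-horizontal differences for a local offset, and see whether it changes with size.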